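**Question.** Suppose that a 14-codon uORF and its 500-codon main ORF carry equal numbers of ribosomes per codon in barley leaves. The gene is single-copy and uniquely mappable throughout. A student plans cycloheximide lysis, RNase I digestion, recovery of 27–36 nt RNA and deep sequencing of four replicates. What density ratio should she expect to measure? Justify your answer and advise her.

**Model answer.** Barley's repetitive genome invites concern about mapping, but this gene is unique throughout. However, fragments must pass a length test to be counted. Equal populations give equal counts only when equal fractions pass, which may fail if size varies with functional state.

Ribosomes inferred to lack an A-site tRNA protect about 21–25 nt and would be missed, even with cycloheximide. In Arabidopsis and maize they can be enriched over the first 25 or so codons, a stretch covering this entire uORF but only a twentieth of the main ORF. She should suspect a ratio below one, perhaps only slightly, which would falsely suggest sparser occupancy.

Because support is uneven across labs and barley may differ, she must measure the loss herself. She should recover about 20–38 nt, define size classes from read ends around stop codons, and verify that short reads are periodic. She should then compare long-only and combined per-codon densities. If the narrow window causes a deficit, adding the short reads should move the ratio towards one.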